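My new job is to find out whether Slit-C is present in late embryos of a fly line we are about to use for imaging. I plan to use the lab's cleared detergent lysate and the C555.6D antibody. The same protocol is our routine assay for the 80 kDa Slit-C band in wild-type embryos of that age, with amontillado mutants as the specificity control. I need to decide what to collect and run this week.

Ordinarily one blots a cleared lysate and reads off whether the band is there. The weakness is that some fly embryo preparations only occasionally show Slit-C even though cleavage has taken place, so an empty lane says little. Labs get different results, and each needs to check its own extracts. With an untested protocol, I would probe both ends of Slit and search near both 40 and 80 kDa before interpreting anything.

Our protocol has that check built in. It is already the routine assay for the 80 kDa band at this age, and the amontillado control, in which that band is nearly lost, establishes its identity. I am asking only whether the same fragment is present in another line. Pellet extracts, medium samples and collagenase would add work without being needed for that answer.

These are my steps.

1. I will collect late embryos from the imaging line, wild type and the amontillado stock over the same age window, selecting the homozygous mutants as usual.
2. I will lyse equal numbers in our normal cold buffer with protease inhibitors, and clear them with our normal spin.
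3. I will measure protein and load equal amounts on one gel beside a ladder.
4. After transfer, I will stain for total protein to confirm that the lanes are comparable.
5. I will block, probe with C555.6D at 1:100, wash, add anti-mouse secondary antibody and image all lanes together.
6. I will read the controls first, expecting a clear 80 kDa band in wild type and very little in the mutant. If they fail, I will repeat the blot.
7. I will record Slit-C as present if the imaging line has the matching band, and as undetected if it does not.

I will start the three collections tomorrow and use the protocol unchanged.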